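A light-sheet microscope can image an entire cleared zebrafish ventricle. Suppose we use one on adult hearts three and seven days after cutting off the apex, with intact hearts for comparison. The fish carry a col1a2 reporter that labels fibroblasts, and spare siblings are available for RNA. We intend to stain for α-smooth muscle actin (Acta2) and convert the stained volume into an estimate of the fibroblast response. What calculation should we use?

Stained volume equals Acta2-positive vessel volume plus Acta2-positive volume elsewhere. Responding fibroblasts enlarge the second term only if they make Acta2. In resected adult zebrafish hearts, they respond without detectably inducing it, so even perfect vessel subtraction misses them.

Reporter-labelled cells do become more numerous. For each day, therefore, calculate:

Response = mean reporter-positive count in injured hearts ÷ mean count in matching regions of intact hearts.

Require reporter overlap before calling any Acta2-positive cell a fibroblast. Pair your ratio with injured-versus-intact RNA levels of the activation genes postnb and fn1a/b, measured in fibroblasts together with epicardium, the heart's outer layer.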